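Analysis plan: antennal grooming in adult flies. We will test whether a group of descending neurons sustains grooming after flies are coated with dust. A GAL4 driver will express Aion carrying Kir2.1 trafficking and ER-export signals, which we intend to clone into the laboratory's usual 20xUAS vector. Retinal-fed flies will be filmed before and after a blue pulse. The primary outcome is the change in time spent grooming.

We will build at 5xUAS instead, because at 20xUAS this construct can impair behavior before illumination, shrinking the apparent light effect. That choice rests on one larval neuron type and is specific to Aion; a KCR1 replacement would start with its validated 20xUAS lines.

Our first analysis will compare grooming in unlit, retinal-fed experimental flies with driver-only and effector-only controls. If it differs, we will exclude stray light, close the channel with 595 nm light, and retest. A persistent deficit will require lower expression before we estimate the neurons' contribution.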